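A tagged scrap of the yeast protein Sup35 is often used to follow its aggregates. Even at ordinary levels, it can erase a mutation's effect on their size, possibly by attracting the helper proteins that break them up.

In rat brain slices, recording pipettes can find far fewer neuronal connections than imaging does, possibly because spilled pipette solution dampens transmission. In both cases, the observing tool appears to join in the process observed.

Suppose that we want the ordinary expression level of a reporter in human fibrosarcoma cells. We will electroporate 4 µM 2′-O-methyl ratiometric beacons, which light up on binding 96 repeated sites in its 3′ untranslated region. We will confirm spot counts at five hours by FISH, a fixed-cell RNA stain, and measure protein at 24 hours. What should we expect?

The beacon corresponds to the scrap and the spill, and RNA turnover to the process disturbed. The analogies give no direction, but here it is known: expect reassuring agreement with FISH and an inflated protein level. Both stains count the same RNA, however much has accumulated.

In this line, though not in all, doses from 1.6 µM raise mRNA and protein, probably by making transcripts last longer. Detection stops improving well below that. Use the lowest dose on that plateau, about 0.4–0.8 µM, and run a separate comparison of mRNA and protein at 24 hours against cells electroporated without beacons.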